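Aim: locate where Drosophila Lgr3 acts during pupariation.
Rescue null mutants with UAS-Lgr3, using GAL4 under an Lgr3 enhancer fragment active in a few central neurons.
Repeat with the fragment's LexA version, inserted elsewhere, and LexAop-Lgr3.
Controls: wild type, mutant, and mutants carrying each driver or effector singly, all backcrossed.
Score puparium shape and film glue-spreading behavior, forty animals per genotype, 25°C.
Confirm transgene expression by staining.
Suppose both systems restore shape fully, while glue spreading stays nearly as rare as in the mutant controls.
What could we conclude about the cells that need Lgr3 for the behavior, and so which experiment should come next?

Full rescue of shape would tell me that both systems make functional Lgr3, early enough and in sufficient quantity for at least one job. Staining would further argue against simple expression failure. It is tempting to infer that glue spreading needs the receptor in cells outside the fragment's pattern, and to start screening broader drivers. But that assumes an animal carrying these rescue constructs is still capable of the behavior.

Do the controls establish that? Each driver and effector is tested alone only in the mutant, where glue spreading is already rare. Those animals can reveal leaky rescue, but they have almost no room to show suppression. The wild type performs the behavior but carries no transgenes. If a driver itself interfered with glue spreading, every genotype could look exactly as described, even with Lgr3 restored in precisely the right neurons.

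The LexA replication helps only partly. A different insertion site makes disruption of a neighboring gene unlikely, a different activator argues against a peculiarity of GAL4, and backcrossing reduces background concerns. Yet both drivers carry the same enhancer fragment. Extra copies could compete for regulatory factors, or the fragment could drive enough of either activator to disturb these neurons. That is only a risk, but agreement between the systems cannot exclude it. Forty animals per genotype should expose any substantial rescue, so greater numbers would not resolve this.

I could therefore conclude that expression in the targeted cells suffices for shape, while the cells needed for glue spreading remain unidentified and could be the same ones.

Next I would film animals carrying each driver alone in a background with normal Lgr3, alongside driver-free siblings at 25°C. If the drivers suppress glue spreading, the failed rescue is uninformative about location, and I would target those neurons through different regulatory DNA. If the behavior is normal, additional cells or a mismatch in expression level or timing become the leading explanations, and I would move to rescue with a driver reproducing the full endogenous Lgr3 pattern.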